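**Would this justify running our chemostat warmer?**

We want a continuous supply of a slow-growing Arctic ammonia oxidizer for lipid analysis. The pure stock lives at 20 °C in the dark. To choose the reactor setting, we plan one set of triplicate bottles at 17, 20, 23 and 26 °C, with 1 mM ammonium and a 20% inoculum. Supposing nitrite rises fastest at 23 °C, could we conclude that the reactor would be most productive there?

**Best answer**

You would be using a few generations, begun with cells raised elsewhere, to predict an unlimited number. Any harm that builds from one generation to the next can escape such a test, because the benefit of a new condition arrives at once while its cost is still small.

Your bottles allow only about 2.3 doublings, starting from healthy cells made at 20 °C. The reactor needs their distant descendants to do equally well. The bottles could therefore point you too warm, and a dilution rate based on them could wash the culture out.

A cold-adapted ammonia oxidizer can grow fastest at first at a temperature that it cannot sustain, and still be slowing in its third passage. Accumulating heat damage is probably responsible, though that is untested and the evidence comes from one strain. Your result would make 23 °C a candidate and no more.

Carry 23 °C and its neighbours, including the 20 °C control, through at least three passages, always transferring 20% at 600–700 µM nitrite. Plot each bottle's exponential slope of ln(nitrite) against passage number, and record final nitrite too. Drop any temperature where either keeps falling relative to the control. Allow months, or about a year if you add cold settings, and run the reactor at the fastest temperature whose rate holds.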